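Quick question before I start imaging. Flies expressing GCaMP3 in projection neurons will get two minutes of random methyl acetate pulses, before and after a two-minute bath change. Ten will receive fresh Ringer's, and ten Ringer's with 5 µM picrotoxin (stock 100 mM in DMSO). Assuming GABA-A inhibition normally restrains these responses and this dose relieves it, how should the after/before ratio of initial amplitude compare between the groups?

Each fly's ratio cancels its expression level and optical access. Bleaching, odour adaptation, rundown and disturbance from the bath change do not cancel within a fly, but both groups undergo the same sequence, so the Ringer's group accounts for them.

One unmatched ingredient is DMSO. Diluting 100 mM stock to 5 µM is a 20,000-fold dilution, leaving 0.005%, or about 0.7 mM. That is far below the concentrations usually expected to disturb neuronal responses, so it is not a credible explanation for a clear difference.

Disinhibition could also raise resting fluorescence or push GCaMP3 towards saturation, either of which would shrink the apparent gain in ΔF/F. To erase it, baseline would have to rise proportionally as much as the evoked signal, or responses would have to be near the ceiling already. Neither is suggested here, and the raw traces will reveal a baseline shift.

The after/before ratio of initial amplitude should therefore be higher with picrotoxin. Controls should lie near 1, or somewhat below with adaptation and rundown, while picrotoxin flies will probably exceed 1. The difference between the groups' ratios measures the disinhibition.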